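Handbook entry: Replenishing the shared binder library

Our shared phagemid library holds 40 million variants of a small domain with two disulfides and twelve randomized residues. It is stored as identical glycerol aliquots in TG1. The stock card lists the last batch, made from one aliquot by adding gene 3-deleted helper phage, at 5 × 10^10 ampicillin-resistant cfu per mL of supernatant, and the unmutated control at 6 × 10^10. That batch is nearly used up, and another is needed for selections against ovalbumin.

Most people would thaw another aliquot and superinfect it, and that is the right choice here. Some heavily randomized libraries yield several logs less than their parent under this treatment, possibly because harmful variants spread between producers through F pili. Those libraries are better packaged by electroporation into F-negative cells already carrying helper DNA. Our card shows that this very library yields as well as its parent, so switching would add a potential bottleneck with no demonstrated benefit.

1. Inoculate at least 4 × 10^9 viable cells into 250 mL of 2xYT with 100 µg/mL ampicillin and 2% glucose. This supplies about 100 cells per clone, while glucose represses the lac-driven fusion.
2. Shake at 37°C to an OD600 of about 0.5, because warm, actively growing cells bear the pili that the helper needs.
3. Add about 20 helper particles per cell. Leave for 30 minutes at 37°C, then shake for 30 minutes, to allow infection and expression of kanamycin resistance.
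4. Pellet and resuspend in glucose-free medium with ampicillin and 50 µg/mL kanamycin. Removing glucose matters because the fusion is the only source of new pIII.
5. Grow overnight at 30°C, then spin out the cells and keep the supernatant, which contains the phage.
6. Titer on TG1 with each antibiotic separately. Ampicillin counts phagemids, whereas kanamycin counts packaged helper.
7. Calculate copies per clone as titer × volume / library size to set the panning input. At the previous titer, 1 mL provides 1,250 copies.
8. Check display and sequence a sample before releasing the batch, because particle counts establish neither folding nor diversity.

Record the new titer on the card. Any newly built library needs its own small trial rescue, since good production by the parent does not predict how its variants will behave.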